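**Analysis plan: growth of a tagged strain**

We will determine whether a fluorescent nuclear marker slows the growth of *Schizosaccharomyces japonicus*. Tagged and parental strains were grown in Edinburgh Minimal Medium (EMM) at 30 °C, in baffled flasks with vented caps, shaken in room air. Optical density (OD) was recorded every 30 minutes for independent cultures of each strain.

Medium choice becomes a concern when this yeast is grown without oxygen. It then needs no added sterols and can approach aerobic rates in EMM at 37 °C, but unexplained differences between laboratories mean that anyone using EMM should check it locally after an anaerobic preculture. Our flasks were shaken in air, so neither that check nor a different medium is needed.

We will fit ln(OD) against time over each culture's exponential phase, calculate doubling time as ln(2)/slope, and report the difference between strains with a confidence interval.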